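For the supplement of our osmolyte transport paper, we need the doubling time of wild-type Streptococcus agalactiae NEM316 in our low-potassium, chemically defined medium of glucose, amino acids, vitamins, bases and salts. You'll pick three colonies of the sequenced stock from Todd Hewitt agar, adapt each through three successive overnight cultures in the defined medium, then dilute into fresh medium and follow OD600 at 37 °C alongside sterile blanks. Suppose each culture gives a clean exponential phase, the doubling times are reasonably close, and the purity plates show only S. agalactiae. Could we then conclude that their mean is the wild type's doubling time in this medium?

Your design disposes of several ordinary worries. Three passages should dilute away potassium and nutrients carried over from Todd Hewitt, the blanks cover changes in the medium's absorbance, and the purity plates make contamination unlikely. Clean exponential phases would give you sound doubling times for the cells in those final cultures.

To call their mean the wild-type value, you also need those cells to have the genotype you started with. The stock was sequenced before adaptation, however, and three passages in a low-potassium defined medium are also three rounds of selection.

Assuming hundredfold dilutions, you have about twenty generations. If the wild type grows well, a rare mutant with a ten percent advantage gains only about fourfold, which is harmless. But suppose the wild type barely grows in this medium. It could still reach a substantial density in the first overnight on stored potassium and carried-over nutrients. A mutant with better potassium uptake, perhaps through altered transport or c-di-AMP signalling, could then take over during the next two passages. Your final culture would grow exponentially and plate as pure S. agalactiae, while doubling much faster than NEM316 itself.

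Agreement among three colonies argues against a rare chance event, but all three face the same selection, and readily available mutations in one pathway can give similar growth rates. I don't know that your medium is this restrictive, but none of the observations you list excludes it, and potassium handling is closely tied to the osmolyte transport your paper concerns.

So those results alone would leave a real risk of reporting an adapted mutant's doubling time as the wild type's. Sequence the three measured populations against the stock, looking for amplifications as well as point mutations. If no new variant has reached high frequency, you can report the mean as the doubling time of wild-type NEM316 acclimated to this medium.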